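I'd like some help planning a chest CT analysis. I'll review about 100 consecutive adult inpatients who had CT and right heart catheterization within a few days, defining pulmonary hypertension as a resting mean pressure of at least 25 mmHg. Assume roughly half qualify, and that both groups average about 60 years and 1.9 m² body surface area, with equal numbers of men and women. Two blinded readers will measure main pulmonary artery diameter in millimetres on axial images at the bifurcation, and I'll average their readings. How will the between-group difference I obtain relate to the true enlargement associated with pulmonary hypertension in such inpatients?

The scale for judging any error is the expected enlargement, roughly 4 to 6 mm on a baseline near 27 mm. Body size could imitate this, since larger people have wider arteries. At a rough slope of 5 mm per square metre, however, even a 0.1 m² imbalance would contribute only 0.5 mm. These groups have the same average surface area, age and sex distribution, so size adds scatter within groups but almost nothing to their difference.

Measurement error is also small. Reader variation is roughly 1 to 2 mm per scan and shrinks with averaging, while cardiac motion adds perhaps a similar amount. Random errors do not bias a difference in means, and a consistent habit of measuring wide or narrow largely cancels. With about fifty patients per group and an overall standard deviation near 4 to 5 mm, the standard error is roughly 0.8 to 1 mm.

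Timing could matter if diuresis or acute illness moved patients across 25 mmHg between tests. Arterial enlargement mostly develops over months to years, though, and a gap of days should affect only a few borderline or unstable patients, causing slight attenuation at most.

The observed difference should therefore be an approximately unbiased estimate of the true enlargement, with a 95% uncertainty of roughly ±2 mm and no need for body-size correction. It applies to inpatients selected for both tests, comparing those at or above 25 mmHg with those below.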